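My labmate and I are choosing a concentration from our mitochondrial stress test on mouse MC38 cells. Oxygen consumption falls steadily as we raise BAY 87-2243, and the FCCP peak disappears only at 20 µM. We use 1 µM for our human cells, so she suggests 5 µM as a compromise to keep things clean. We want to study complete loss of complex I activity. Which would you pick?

Take 20 µM forward and test its specificity directly. An FCCP peak at 5 µM means respiratory capacity survives, so the compromise would give you partial inhibition with no assurance of selectivity.

Check the arithmetic first. Remove the rotenone/antimycin background from every FCCP rate and express the result as a fraction of the corrected vehicle rate. You want the first concentration at which that fraction is essentially zero.

A gap this wide is plausible for BAY 87-2243, although too few lines have been characterised to call it a rule about mice. Nor is there a universal ceiling for clean inhibition. Tens of micromolar can be selective for this drug yet off-target for EVP 4593, which blocks at around a hundredth of that.

To settle it, culture parental MC38 and an isogenic complex I knockout, such as NDUFS3, with drug or vehicle for 72 hours, adding pyruvate and uridine. Compare treated with vehicle fold growth within each genotype. If only the parental cells slow, keep the dose. If the knockouts also slow, titrate another inhibitor.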